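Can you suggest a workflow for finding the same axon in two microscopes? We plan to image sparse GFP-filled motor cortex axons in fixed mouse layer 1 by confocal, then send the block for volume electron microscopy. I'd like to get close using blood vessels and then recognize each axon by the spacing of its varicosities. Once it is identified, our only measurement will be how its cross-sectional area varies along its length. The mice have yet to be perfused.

A fluorescent fill looks beaded because wider parts of an axon hold more labeled cytoplasm. Electron microscopy (EM) shows the same widenings as membrane outlines, so their order and spacing provide a signature in both datasets.

Those beads become a problem when they are counted as synapses. Some have none, and synapses can also lie between them, to a degree that differs between labs and that people counting connections must establish for themselves. You are using them to recognize an axon and describe its shape. A swelling serves both purposes whether or not it is synaptic, so your plan can go ahead as it stands.

1. Include 5 µM DiD in the perfusion flush to outline the vasculature. Follow with 2.5% paraformaldehyde and 1.25% glutaraldehyde.
2. Record the GFP and vessel channels with voxels of about 100 × 100 × 450 nm. Choose a field with vessel branches around your axons.
3. Have that region imaged by EM at about 11 × 11 × 30 nm, in a volume at least 40–50 µm along every axis.
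4. Mark corresponding vessel branch points in the two datasets and fit an affine transform. Use it to map your fluorescent trace into the EM volume.
5. Center a 5 µm cube on the predicted position and follow each axon that crosses it. Retain only those remaining within 5 µm of the mapped trace. In mouse cortex, you will usually be down to one after about 40 µm.
6. Compare that candidate's sequence of varicosities with the confocal image to confirm its identity.
7. Segment its membrane, draw the centerline, and measure area at regular intervals in planes perpendicular to that line.

Use every clear varicosity as a landmark, and report cross-sectional area against distance along each matched axon.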